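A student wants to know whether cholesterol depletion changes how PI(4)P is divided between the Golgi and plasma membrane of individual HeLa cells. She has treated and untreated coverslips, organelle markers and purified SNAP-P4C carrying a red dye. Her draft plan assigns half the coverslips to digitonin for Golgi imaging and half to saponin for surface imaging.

**1. Does she need both detergents?**

No. That division comes from anti-PI(4)P antibodies. Recombinant P4C reveals plasma membrane, Golgi and endosomes together in cold saponin, so splitting coverslips needlessly loses her within-cell comparison.

**2. How should she stain?**

Add 37°C 4% paraformaldehyde/0.2% glutaraldehyde in PBS and leave for 20 minutes at room temperature. Rinse twice, then quench for 20 minutes in PBS with 50 mM ammonium chloride. On ice, wash with 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2. Incubate for 45–60 minutes in that buffer containing 5% BSA, 0.5% saponin and 500 nM probe. Wash three times cold. Post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

**3. What should she calculate?**

She should divide each cell's mean Golgi intensity by its mean plasma membrane intensity, using marker masks and subtracting background from both. Detection efficiency may differ between compartments, so this is a relative index whose response to PI4-kinase inhibitors needs confirming.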